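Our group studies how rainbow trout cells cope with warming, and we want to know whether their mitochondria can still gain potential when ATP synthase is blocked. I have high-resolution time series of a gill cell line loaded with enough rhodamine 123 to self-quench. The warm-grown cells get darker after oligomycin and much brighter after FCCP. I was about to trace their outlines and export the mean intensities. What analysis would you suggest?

Averaging within cell outlines assumes constant mitochondrial brightness, but oligomycin can darken mitochondria themselves, imitating hyperpolarization. That happens in insulinoma cells, and trout cells need their own check.

Use nuclei to follow cytosolic dye instead. After spatial high-pass filtering, build a maximum projection across time and choose nuclear spots that stay clear of mitochondria. Divide their unfiltered, background-subtracted intensity by its starting level, confirming an FCCP rise. Follow the filtered mitochondria separately. Darkening nuclei support a gain in potential, whereas darkening mitochondria beside unchanged nuclei point to the artifact.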